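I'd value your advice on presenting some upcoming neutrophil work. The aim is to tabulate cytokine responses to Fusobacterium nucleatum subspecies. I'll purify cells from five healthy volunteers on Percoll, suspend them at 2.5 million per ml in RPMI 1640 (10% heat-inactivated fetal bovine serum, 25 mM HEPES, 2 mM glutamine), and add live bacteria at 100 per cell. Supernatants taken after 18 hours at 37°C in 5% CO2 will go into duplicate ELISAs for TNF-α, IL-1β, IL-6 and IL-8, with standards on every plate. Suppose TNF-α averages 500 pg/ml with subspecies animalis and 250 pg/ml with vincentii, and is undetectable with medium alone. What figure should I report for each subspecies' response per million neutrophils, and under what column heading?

Your neutrophils will begin engulfing bacteria within minutes, secrete cytokines over the following hours, and in many cases die before harvest. Meanwhile, released TNF-α is exposed to receptors and to neutrophil and bacterial proteases. An extra 50% loss with vincentii would explain the whole difference, which is possible over 18 hours, although nothing here indicates it. This limits claims about total secretion or hourly rates, but does not change the amount present at harvest.

Residual monocytes also deserve a thought, because they make far more TNF-α per cell. At roughly 1% of a Percoll preparation, they could contribute appreciably. Both subspecies meet the same donor preparations, so the comparison holds, but you should state the purity.

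Assuming 2.5 million cells per ml is the final density after adding bacteria, report 200 for animalis and 100 for vincentii under "TNF-α in supernatant at 18 h (pg per million neutrophils plated)". If the inoculum dilutes the cells, divide by the actual final density instead. Describe the values as net accumulation, and list medium alone as below the detection limit.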